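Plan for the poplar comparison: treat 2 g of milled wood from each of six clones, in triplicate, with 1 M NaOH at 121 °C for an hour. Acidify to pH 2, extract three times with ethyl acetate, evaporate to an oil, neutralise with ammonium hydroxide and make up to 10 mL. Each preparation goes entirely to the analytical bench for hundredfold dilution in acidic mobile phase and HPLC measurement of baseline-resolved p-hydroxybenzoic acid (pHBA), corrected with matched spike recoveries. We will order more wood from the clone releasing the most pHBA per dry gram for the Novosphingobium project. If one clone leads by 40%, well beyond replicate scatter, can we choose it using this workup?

Poplar typically releases of the order of one to a few milligrams of pHBA per gram. A 2 g sample therefore gives roughly 2 to 10 mg, or 0.2 to 1 g/L in the final volume. This is below the solubility of even the free acid, about 5 g/L, so precipitation will not flatten differences between clones. Hundredfold dilution gives 2 to 10 mg/L, comfortable for UV detection.

The largest ester pool is acetate, at about 3 to 4% of the wood, or a little over 1 mmol per sample. Even with acids from sugar degradation, base consumption is only several millimoles, against about 20 mmol in enough liquor to suspend the wood. Hydroxide remains in excess, ester cleavage is fast at 121 °C, and pHBA largely survives these conditions.

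At pH 2, pHBA is about 2.5 units below its carboxyl pKa and more than 99% uncharged. Three ethyl acetate extractions should recover nearly all of it, and it is not appreciably volatile during ordinary solvent removal. Modest losses to precipitated lignin or emulsions are covered by the matched spikes.

Acetic acid also extracts, and some may persist in the oil. Complete carryover would give roughly 0.1 to 0.15 M ammonium acetate. That could matter in a culture, but these preparations go entirely to HPLC, where dilution leaves about 1 mM in acidic mobile phase. The peak is baseline resolved, so neither this salt nor the accompanying phenolics plausibly creates a 40% difference. The measured quantity, alkali-releasable pHBA per dry gram, also matches the selection criterion.

Yes, the clone can be chosen using this workup as written. A recovery-corrected lead of 40%, well beyond replicate scatter, supports ordering its wood with high confidence.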